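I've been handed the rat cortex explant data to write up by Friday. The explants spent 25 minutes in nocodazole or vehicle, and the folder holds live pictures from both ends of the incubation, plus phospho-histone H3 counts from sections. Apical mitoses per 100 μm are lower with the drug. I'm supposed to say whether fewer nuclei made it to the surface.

First I need to know whether the surface grew. Nocodazole can thin the wall and stretch its apical edge 1.2–1.3-fold, which alone would cost about 20% of the density. Labs disagree on this, so I'll check our pictures.

I'll trace the curved edge between the same landmarks along the cutting direction, then divide the treated after/before ratio by the vehicle ratio. I'll multiply each treated density by that factor, carrying its uncertainty along. Only a gap that survives this could say anything about migration or mitosis.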